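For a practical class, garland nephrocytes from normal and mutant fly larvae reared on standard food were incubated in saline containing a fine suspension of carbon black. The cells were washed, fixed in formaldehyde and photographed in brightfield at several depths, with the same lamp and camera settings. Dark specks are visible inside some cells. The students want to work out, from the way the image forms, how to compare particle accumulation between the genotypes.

A granule is visible because it transmits less light than its surroundings, so its contrast is (background intensity − granule intensity) / background intensity. In silver-fed cells, yellowish inclusions can absorb too little to stand out, and every sample needs an equal UV exposure, about 10 seconds, to brown them. Here the tracer is carbon, which already absorbs strongly across the visible spectrum and needs no development. Contrast therefore comes from the accumulated particles, regardless of earlier illumination. Merge the existing focal planes, apply one contrast threshold to all images, and compare speck area per cell between genotypes.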